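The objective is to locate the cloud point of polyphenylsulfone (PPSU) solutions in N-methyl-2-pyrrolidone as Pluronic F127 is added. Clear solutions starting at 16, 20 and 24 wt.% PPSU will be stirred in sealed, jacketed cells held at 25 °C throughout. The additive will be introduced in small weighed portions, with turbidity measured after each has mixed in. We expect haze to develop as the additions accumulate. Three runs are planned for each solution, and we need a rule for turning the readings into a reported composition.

Haze in this system can mislead when the goal is a casting solution. Hot-mixed 20 wt.% Ultrason P3010 with 10–15 wt.% F127 stays cloudy on further heating, yet clears after chilling to about −16 °C and returning to room temperature. Discarding such a batch would waste usable material.

Here the goal is to find where clouding begins during addition at a constant 25 °C. Persistent haze is itself the endpoint, and chilling would change the thermal history under which it is being measured. The ordinary titration is appropriate.

After each addition, we will stir until no solid additive remains and the reading is steady. The endpoint will be the first addition that leaves turbidity persistently above the clear baseline. Each component's weight percentage will be calculated as 100 times its mass divided by the total mixture mass, which accounts for dilution of the PPSU.

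We will report the last clear and first hazy compositions for every run, with the mean endpoint and its range, and keep the cells at 25 °C throughout.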